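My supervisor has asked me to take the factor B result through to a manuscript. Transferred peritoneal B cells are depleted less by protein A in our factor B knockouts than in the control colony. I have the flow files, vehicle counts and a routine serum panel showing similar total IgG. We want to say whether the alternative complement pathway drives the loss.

That serum panel reassures me less than I'd like. Protein A must complex with host IgG, and equal amounts of different subclasses can support anything from negligible to full depletion. Our colonies might simply supply different ingredients.

I need both colonies on the same polyclonal human IgG, so I'll inject 1 mg intraperitoneally a day before transfer, in vehicle animals too. At 72 hours after challenge, I'll compute 1 − (treated recovery / mean vehicle recovery) for each genotype. I'll argue for factor B only if the knockouts still lag. If they catch up, it isn't needed under those conditions.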